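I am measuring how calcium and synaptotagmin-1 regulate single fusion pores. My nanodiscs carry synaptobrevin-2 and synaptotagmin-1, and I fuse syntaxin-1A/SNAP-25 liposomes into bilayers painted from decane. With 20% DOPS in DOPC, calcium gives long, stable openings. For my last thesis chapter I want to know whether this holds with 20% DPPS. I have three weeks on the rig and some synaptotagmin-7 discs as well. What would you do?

Dry your lipids and t-SNAREs onto the aperture from water, rehydrate them, and only then apply plain decane. Your painting stock cannot reliably carry DPPS, which is poorly soluble in decane, and you should not trust heat or a chloroform premix to fix that. A membrane might still seal while lacking much of the intended DPPS. Replacing it with a soluble, unsaturated PS would erase your chapter's variable.

Weigh each lipid as total concentration × volume × mole fraction × molecular weight. For 1 mL at 30 mM, put 18.9 mg DOPC and 4.5 mg DPPS into pure water. Make a second suspension with 4.9 mg DOPS in place of the DPPS, because your controls must be rerecorded with the same preparation.

For each cup, stir 1 µL of t-SNARE liposomes (roughly 400 µM lipid and 400 nM protein) into 5 µL of suspension. Lay the cup horizontally, cover its aperture with the droplet, and give it 60 minutes in a vacuum desiccator. Once it is dry, mount it and add 25 mM HEPES, 10 mM KCl, pH 7.4, inside. The hole will be clogged, so push firmly on the cup's top to expel a little buffer. Put 25 mM HEPES, 100 mM KCl in the cis chamber, then close the hole with a fine brush wetted in decane alone.

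Follow thinning by capacitance, wash the cis side with fresh buffer, and wait for a quiet trace before introducing discs. Skip your liposome fusion step, and lower the t-SNARE amount if you get multiple pores.

At 0.5 mM free calcium, expect synaptotagmin-1 openings to lengthen around a hundredfold or more in DOPS, with no evident change in DPPS. Synaptotagmin-7 should still prolong openings about tenfold in DPPS, showing that the membrane can respond. These expectations rest on limited evidence and confirm composition only indirectly. Some decane also remains in the bilayer.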